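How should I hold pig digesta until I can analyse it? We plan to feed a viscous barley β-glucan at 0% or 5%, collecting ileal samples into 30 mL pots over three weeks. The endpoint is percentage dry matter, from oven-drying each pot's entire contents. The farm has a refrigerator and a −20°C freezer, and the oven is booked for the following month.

**Best answer:** A wait that long means freezing, so ask whether your endpoint depends on a physical state that cold can disturb. Storage often preserves the amount of a substance while changing its behaviour. In digesta, a freeze and thaw can wipe out the apparent viscosity effect of β-glucan, probably by clumping it. People measuring viscosity therefore need readings before and after 10 minutes at 80°C, controls included.

Your samples may well thin in just that way. But the polymer weighs the same whether clumped or dissolved, and you are drying everything in the pot, so your answer cannot change.

Use the freezer. Collect into tared pots, record the wet weight immediately, cap tightly and freeze promptly to stop fermentation. When the oven is free, dry to constant weight and divide dry mass by wet mass.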